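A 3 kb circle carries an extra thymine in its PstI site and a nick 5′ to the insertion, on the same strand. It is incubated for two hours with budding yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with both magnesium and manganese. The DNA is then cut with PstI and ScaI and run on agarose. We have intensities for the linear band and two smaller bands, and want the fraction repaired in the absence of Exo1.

First assemble a twin reaction without polymerase δ, leaving the DNA, nucleotides, metals and all other proteins, including Msh2-Msh6, unchanged. The reason follows from how a molecule reaches the smaller bands.

For each double digest, define C = 100 × fragments / (fragments + full-length linear DNA). Three routes contribute. Mispair-directed repair supplies R. Synthesis without recognition, here strand displacement, supplies D. Unrepaired molecules supply N, because PstI nicks their insertion-free strand and an Mlh1-Pms1 nick on the other strand, within about five nucleotides, completes the break. Thus:

C(complete) = R + D + N.

Only N survives without synthesis, so:

C(complete) − C(no polymerase) ≈ R + D.

Give both measurements alongside this difference. The equality is inexact because polymerase may repair some molecules that the twin counts in N. Although N is small, it can rival a weak R. It may shrink with magnesium alone or with Exo1.

Now consider dropping Mlh1-Pms1, PCNA or RFC. Each removes N from the control and leaves it uncorrected in the answer. Dropping Msh2-Msh6 also removes N, and can enlarge D, since the complex restrains displacement by binding PCNA. That value can overestimate background and must not be subtracted.

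To distinguish R from D, substitute Msh2-Msh6(F337A). It is defective in mispair binding yet still restrains displacement, so R should disappear while D remains. This restraint is not universal, so check whether displacement is higher with no complex than with the mutant. If D is large, use less enzyme, move the nick to the 3′ side, or change to polymerase ε.

Finally, verify the premises behind N. PstI alone should convert a closed, supercoiled version of the substrate into nicked circles, and should break oligonucleotide heteroduplexes nicked near the insertion. Endonuclease-dead Mlh1-Pms1 should eliminate the twin's fragments. Where the mispair is negotiable, rebuilding with C-C greatly reduces N without guaranteeing zero.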